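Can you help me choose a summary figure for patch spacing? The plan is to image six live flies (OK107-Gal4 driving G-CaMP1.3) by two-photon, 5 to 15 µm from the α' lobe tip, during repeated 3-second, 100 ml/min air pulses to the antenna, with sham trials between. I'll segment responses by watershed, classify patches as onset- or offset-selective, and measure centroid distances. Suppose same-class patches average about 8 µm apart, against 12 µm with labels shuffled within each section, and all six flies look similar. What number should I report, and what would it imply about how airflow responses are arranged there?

Let's start with what a patch is. Watershed works best on compact objects, such as grains or nuclei, with one peak each and valleys between them. Here we have interwoven Kenyon cell axons, many finer than the optical resolution. A patch may contain several axons, and one active structure may be cut into neighbouring patches of the same class, which our shuffle treats as independent.

Could that splitting give us the whole effect? Taking our distances as averages over all same-class pairs, suppose sibling fragments lie roughly 3 µm apart and unrelated patches 12 µm apart. To reach 8 µm, about 45% of pairs would have to be siblings, meaning only about two underlying objects per class in a section. Occasional split boutons among many patches won't do that. If we are instead subdividing a few broad onset and offset territories, the responses really are segregated. A look at the unsegmented maps will tell us whether we have only a couple of isolated spots. Nearest-neighbour distances would be much more vulnerable, so we should use all pairs.

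Could the driver create the pattern by labelling offset cells in just one region? We'd need strongly selective expression, whereas OK107 labels Kenyon cells broadly. Our shuffle also keeps the detected positions fixed, so uneven brightness or coverage alone wouldn't sort the classes. That explanation is unlikely.

We should report the observed-to-shuffled distance ratio, 8/12 or about 0.67, meaning that same-class patches are about 33% (4 µm) closer than under random labelling. We calculate it within sections, average within each fly, and show the six values with their mean and interval against a reference of 1. It implies that onset and offset responses are spatially clustered by class near the α' tip. The 8 µm is not a repeat spacing or domain diameter, and the patches shouldn't be counted as individual neurons.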